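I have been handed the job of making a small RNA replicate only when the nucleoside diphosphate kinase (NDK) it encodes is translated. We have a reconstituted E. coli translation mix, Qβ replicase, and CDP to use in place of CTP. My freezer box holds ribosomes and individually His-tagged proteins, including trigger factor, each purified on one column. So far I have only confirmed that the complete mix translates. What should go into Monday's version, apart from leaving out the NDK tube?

Skipping that tube won't suffice, because host NDK rides along with other components and would make CTP without my gene. Trigger factor can stay heavily contaminated even after stringent repurification. Translation doesn't need this chaperone, so I'll drop it too.

I'll run every remaining tagged protein through two successive affinity columns, starting with high-salt, nonionic detergent washes. The ribosomes get pelleted twice in buffer containing 0.33 M KCl and 1% Triton X-100, then returned to low salt. I should expect less protein synthesis afterward, so I'll check yield and confirm that replication responds to NDK mRNA.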